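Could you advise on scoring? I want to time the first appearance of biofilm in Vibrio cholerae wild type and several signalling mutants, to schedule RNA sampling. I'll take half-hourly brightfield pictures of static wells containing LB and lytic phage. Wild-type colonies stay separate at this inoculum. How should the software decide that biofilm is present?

You'll be recognising a structure from its shape, and that lets in unrelated things shaped like it. Histologists can mistake empty circles in bone grafts for fat, though some are probably just residual gel.

Your false positives will be the large aggregates that matrix-deficient strains, unlike wild type, can form after lysis. A permissive threshold could assign an onset time to a mutant that never builds biofilm.

Define what to reject using a matrix synthesis knockout grown with phage over the full time course. Pick a maximum object area that excludes its aggregates but keeps mature wild-type colonies, and use it for every strain. In held-out wells, the knockout should stay near zero at every time point, including while its aggregates are first forming. If it doesn't, time onset with a matrix label.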